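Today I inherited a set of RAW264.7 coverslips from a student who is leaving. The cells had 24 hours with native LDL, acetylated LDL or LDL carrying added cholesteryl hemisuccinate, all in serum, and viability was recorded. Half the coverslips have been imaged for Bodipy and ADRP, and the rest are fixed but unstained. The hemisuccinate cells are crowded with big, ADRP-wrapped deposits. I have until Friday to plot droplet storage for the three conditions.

Those unstained coverslips matter more than the finished images. With hemisuccinate, ADRP can wrap lipid that is apparently still in endolysosomes, so plotting wrapped volume might put most of it in the wrong compartment. The large size makes me suspicious, but it proves nothing.

I will stain the spares for LAMP-2, ADRP and Bodipy together, since I need to examine the wrapped deposits themselves. First I will set a LAMP-2 ring cutoff at which the acetylated LDL droplets score negative. Next I will trace intensity across each deposit in one confocal plane. Any Bodipy core bracketed by LAMP-2 goes down as an endolysosome, even with perfect ADRP. My droplet bar will be the ADRP-positive volume lacking that bracket, divided by the cell's whole Bodipy volume. Double-positive and unresolved deposits get their own bars.

If the stain fails, Friday's label will read "ADRP-decorated neutral lipid structures", with the compartment left open and endolysosomes noted as likely after hemisuccinate. I should not presume the answer, because other groups' findings are mixed and our cells may differ. Counting the double rings will tell me.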